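A competitive antibody assay is meant to measure how much intact antigen a vaccine retains. The preservative thimerosal travels into the assay and lowers its signal, possibly by damaging reagents. Because low signal means more antigen, preservative-free standards can overstate potency. Any passenger missing from the standards can bias a comparison.

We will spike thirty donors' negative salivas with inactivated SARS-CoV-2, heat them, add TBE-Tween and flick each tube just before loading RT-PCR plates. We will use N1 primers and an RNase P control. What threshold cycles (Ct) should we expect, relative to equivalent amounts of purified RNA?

These samples also carry material that their standards lack, and such material can weaken a detection reaction. Salivary particles probably act as the preservative does, but here weaker signal means less target. Some Ct values may be late or beyond the cutoff, wrongly suggesting a poor spike. One matched reference won't correct this, because donors differ.

Resuspension can cause these false negatives, though reports from different laboratories conflict.

1. Mix when adding buffer, then allow at least five minutes of undisturbed settling.
2. Load 5 µL from the upper liquid, without flicking.
3. Test remixed aliquots alongside to see whether settling helps your assay.
4. Judge recovery by N1. Some settled samples still lose it while RNase P looks normal.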